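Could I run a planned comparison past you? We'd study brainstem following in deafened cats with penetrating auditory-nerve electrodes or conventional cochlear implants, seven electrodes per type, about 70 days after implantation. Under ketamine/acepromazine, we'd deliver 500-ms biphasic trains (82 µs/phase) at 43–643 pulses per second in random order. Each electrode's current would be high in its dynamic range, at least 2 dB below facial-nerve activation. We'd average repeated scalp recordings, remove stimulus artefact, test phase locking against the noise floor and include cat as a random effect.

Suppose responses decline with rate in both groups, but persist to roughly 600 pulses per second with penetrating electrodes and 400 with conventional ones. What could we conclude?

Let's imagine our conclusion proved wrong and work backwards. The last step is detection against a noise floor, where a larger response survives to higher rates even with identical timing. So could our current settings have driven the nerve harder with penetrating electrodes? If responses fall by roughly 6–12 dB per octave, moving the limit from 400 to 600 needs about one and a half to two times the amplitude. The facial-nerve cap would have to hold conventional electrodes well down their growth curves. But we're working high in each dynamic range, and conventional implants recruit broadly at such levels, so that seems the less likely explanation. We'd also see it in the amplitudes at 43 pulses per second.

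One step earlier, could leftover artefact pass as phase locking? It would pass our statistical test, but it shouldn't fade with rate as these responses do, and penetrating electrodes generally need less current. We can check the phase slope across rates: artefact has almost no delay, the nerve under a millisecond or so, and brainstem activity a few milliseconds.

We could therefore conclude that penetrating stimulation sustains detectable brainstem following to higher rates under these conditions, most likely reflecting better temporal transmission. We'd report the delays and curves normalised to low-rate amplitude, expecting the advantage to remain. Access to apical, low-frequency pathways is a plausible explanation, though we wouldn't have established that mechanism or better pitch perception.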